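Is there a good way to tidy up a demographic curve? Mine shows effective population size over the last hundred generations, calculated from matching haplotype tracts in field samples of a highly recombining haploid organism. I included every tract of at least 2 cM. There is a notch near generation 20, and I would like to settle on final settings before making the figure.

Most people would raise the cutoff to 4 cM, but that degrades older estimates and preserves immediate relatives' long tracts. Those tracts, younger than 1.5 generations, can partly cause IBDNe's notch despite accurate calling. Removing them in simulations can erase much of it. Experience varies between labs, so test this on a smooth simulated history matching your data. Real tract ages are unknown, so try pruning at several thresholds reaching sibling-level sharing, a quarter to half of the genome. Calibrate this unvalidated shortcut in simulation, and label the notch a possible artifact.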